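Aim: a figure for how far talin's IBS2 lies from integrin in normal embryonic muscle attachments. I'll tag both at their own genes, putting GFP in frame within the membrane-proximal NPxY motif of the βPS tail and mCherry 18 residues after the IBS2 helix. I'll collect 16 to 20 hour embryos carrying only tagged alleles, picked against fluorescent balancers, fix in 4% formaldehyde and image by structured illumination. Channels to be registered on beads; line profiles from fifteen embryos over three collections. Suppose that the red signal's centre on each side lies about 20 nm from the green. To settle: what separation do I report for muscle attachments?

The imaging can deliver a number of this size. Structured illumination resolves only about 100 nm, but the centres of signals in separate colours can be located much more precisely, given good registration and enough profiles.

The difficulty is the position of the GFP. The membrane-proximal NPxY motif is a core part of the site through which the talin head binds and activates βPS. Inserting a 27 kDa protein into it will almost certainly destroy that interaction, even with the reading frame preserved. Because the embryos carry only tagged alleles, they have no zygotic wild-type βPS to compensate, and any maternal supply is unlikely to sustain normal attachments at 16 to 20 hours.

I should therefore expect weakened attachments, reduced talin recruitment and probably detached muscles. The talin that remains could be held through IBS2 or other partners, but would lack its normal head anchorage. That bears directly on the measurement, because the distance to IBS2 depends on talin being held at the head and stretched by actin. Losing that anchor could well leave IBS2 closer to the membrane, although I can't predict by how much. Bead registration and three collections won't reveal this bias, since every embryo shares it.

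I need to move GFP to the βPS C-terminus on a flexible linker, leaving both NPxY motifs intact, or use an established functional tagged allele. Before repeating the profiles, I'll confirm that animals carrying only the two tagged alleles are viable, with normal muscle shape and talin recruitment.

This design gives me no separation to report for normal muscle attachments. The 20 nm describes the distance between the tags in an integrin mutant, and the normal figure must be measured with a functional βPS.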